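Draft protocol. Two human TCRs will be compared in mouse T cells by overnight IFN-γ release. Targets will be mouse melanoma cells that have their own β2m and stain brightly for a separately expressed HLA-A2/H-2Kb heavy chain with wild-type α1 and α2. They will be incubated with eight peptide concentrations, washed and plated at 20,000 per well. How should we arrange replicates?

Comments. Scarce surface HLA would be the common concern, but the bright staining disposes of it.

Replication is wasted if targets can't be recognized, a risk when standard engineering is imported into a cross-species molecule. On this heavy chain, single-chain trimers with mouse β2m and Y84A or a disulfide trap can be inert, for unknown reasons. They are best begun with human β2m, native Y84 and H74L, though the essential change is uncertain.

That problem belongs to the engineered trimer, and you have neither a tether nor an altered groove. Pulsed cells like yours are recognized, so proceed:

1. Prepare T cells independently from at least three mice, splitting each preparation between the receptors.
2. Run both titrations on one plate, in triplicate, with the usual unpulsed wells.
3. Fit each preparation's curves and compare half-maximal concentrations, paired by mouse.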